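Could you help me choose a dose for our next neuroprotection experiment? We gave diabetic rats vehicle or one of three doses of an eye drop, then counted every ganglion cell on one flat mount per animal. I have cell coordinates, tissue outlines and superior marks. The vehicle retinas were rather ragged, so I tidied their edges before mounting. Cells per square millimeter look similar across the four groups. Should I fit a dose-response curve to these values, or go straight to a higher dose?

You trimmed the vehicle retinas, and they are the baseline for every dose. The edge holds relatively few ganglion cells, so removing it raises average density and could hide protection in the treated groups. Switching to totals could exaggerate protection, because trimming also removes cells.

Recalculate the response before choosing a dose:

1. At one scale, express each tissue pixel as distance from the optic disc and angle from superior.
2. Close the relief cuts by sorting thin rings by angle, dropping the cut gaps, and laying each ring out as a centered row with its counts. Leave holes and folds as missing.
3. Align all four groups at the disc and keep only positions present in every retina.
4. Divide each rat's count there by that area, and fit your curve to those values.

Compare this with the whole-mount curve and with each group's mount areas. A trend that emerges only now suggests that coverage was masking it. If the curve stays flat, consider its uncertainty before escalating. Protection in the excluded periphery remains untested.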